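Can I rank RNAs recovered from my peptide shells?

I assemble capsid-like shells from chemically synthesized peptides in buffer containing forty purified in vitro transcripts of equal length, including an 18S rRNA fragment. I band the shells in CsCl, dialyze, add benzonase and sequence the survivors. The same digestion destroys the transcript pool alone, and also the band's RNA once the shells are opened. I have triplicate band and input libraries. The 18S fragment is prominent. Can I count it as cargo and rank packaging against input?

Yes, you can. Ribosomal reads in a particle band are suspect when the particles come from cells, because cellular complexes can travel with them and may protect RNA from nuclease. Such preparations need comparison with the same gradient position from capsid-free cells.

Your mixture contains synthetic peptides and purified transcripts. No lysate entered it, and your 18S fragment has no ribosomal proteins around it. A mock cell preparation would represent nothing in your tube. Your digestions also support enclosure, since protection depends on intact shells.

Go ahead with the input comparison. For each transcript, divide its share of band reads by its share of input reads in the matching assembly. Take log2 of that ratio, average across the three replicates, and report the spread. Flag transcripts with very few input reads, since their ratios will be unstable.

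Treat the 18S fragment like the other thirty-nine. A ratio near one means it is packaged in proportion to its supply, while a reproducibly higher ratio indicates a preference relative to the pool.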